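When you compare parallel evolution between treatments using populations sequenced over time, transient mutations, those detected at only one time point, can decide the result. In Bacillus velezensis pellicles evolved alone or with Stutzerimonas degradans, monocultures have lower gene-level Jaccard similarity (J) than cocultures, even after a 5% cumulative frequency cutoff. Removing transients raises J in both treatments, and the difference is no longer significant. Pooling every mutation would suggest a difference in lasting parallel change that J from persistent mutations does not establish.

Unshared transients dilute J = |A∩B| / |A∪B| because genes hit in only one population enlarge the union but not the intersection. The monocultures probably look less parallel because unshared transients make up more of their gene sets. A real difference may still remain, harder to detect in the smaller filtered sets. Any such gap belongs to the whole coculture setup, which includes mixed DNA and mapping to two genomes as well as the partner.

Run the comparison both ways.

1. Remove ancestral and synonymous variants and those below 5% cumulative frequency within a population. Build two gene sets per population, one from all remaining mutations and one from those detected at two or more time points. Keep fluctuating as well as fixed mutations.
2. For each version, calculate the treatment gap in mean J. Test it by permuting treatment labels among whole populations, because pairs sharing a population are not independent.
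3. Tabulate each population's share of transient-only genes and how many recur in other replicates. Check whether these track treatment, depth or sequencing batch.
4. Check whether restoring high-frequency mutations first seen in the final sample changes the result, since they had no chance to appear twice.

The arithmetic holds for any Jaccard comparison, but the pellicle result applies to seven time points at 300× depth. Don't assume that it carries over to other organisms, sampling schemes, stricter cutoffs or frequency-weighted indices.

Pooling remains fine when transients are absent or fall only in genes already persistently mutated in that population. Counting the populations in which a named gene mutated and rose in frequency also avoids this dilution.

Report both versions and decide by the size of the gap. If it shrinks towards zero, it depended on transients, and a larger unshared fraction in the low-J treatment points to dilution. If it stays similar but loses significance, suspect lower precision rather than equal parallelism. If it holds, transients are not the sole cause. Claim a difference in lasting parallelism only when the persistent sets support it.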